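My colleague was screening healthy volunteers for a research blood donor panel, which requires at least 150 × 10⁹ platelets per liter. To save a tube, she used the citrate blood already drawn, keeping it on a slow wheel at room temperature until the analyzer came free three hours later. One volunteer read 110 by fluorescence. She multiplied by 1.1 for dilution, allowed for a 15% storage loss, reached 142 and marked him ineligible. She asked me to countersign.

The three hours on the wheel are what matter here. Her allowance would suit a tube left in a rack, but continuous turning, however gentle, promotes clumping and roughly doubles the loss to 30%. Fluorescence counting does not recover the platelets in those clumps.

Her dilution step was right: 110 × 1.1 = 121. The next step should be to divide by the fraction still countable, giving 121 / 0.70 ≈ 173. This volunteer probably has a normal count, so I would not countersign his exclusion.

Nor would I enroll him on that estimate. People differ considerably, and the factor rests on limited evidence that may not fit our wheel and analyzer. She should record the measured result and handling, mark 173 as approximate, and decide from a fresh draw counted promptly.

Future screening should use EDTA, whose counts hardly change on a wheel. For anyone whose platelets clump in EDTA, she can count citrate immediately or keep a magnesium sulfate tube upright and still. Rotating that tube would lose about as much as rotating citrate.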